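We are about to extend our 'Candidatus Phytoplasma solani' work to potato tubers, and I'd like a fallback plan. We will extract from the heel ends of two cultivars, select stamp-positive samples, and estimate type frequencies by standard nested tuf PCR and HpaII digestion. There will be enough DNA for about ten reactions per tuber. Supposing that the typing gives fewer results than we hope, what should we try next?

Bear in mind that you will already have independent evidence that the target is there. When a second assay is silent on such a specimen, the silence reflects a limit of the procedure. Repeating it may consume the specimen without adding information, while dropping the specimen may skew the totals.

Sugar beet offers a warning, since the same tuf PCR can fail on almost half of stamp-positive roots. No cause has been identified, so I can only suspect that tubers might behave similarly. If they do, repeats could exhaust your ten reactions and leave the frequencies resting on a selected subset. Any tuf-d would also swell your tuf-b total under HpaII alone.

I would change primers first. Take a dozen weak or negative extracts, a known positive and a water control through fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. This retrieves most beet failures. If it transfers to potato, you should see new products that sequence as tuf, and can then process the remainder. If it doesn't, dilution or clean-up is still worth trying. Whichever system yields the product, digest one portion with HpaII at 37°C and another with TaiI at 65°C to distinguish tuf-d, using references amplified with those same primers.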